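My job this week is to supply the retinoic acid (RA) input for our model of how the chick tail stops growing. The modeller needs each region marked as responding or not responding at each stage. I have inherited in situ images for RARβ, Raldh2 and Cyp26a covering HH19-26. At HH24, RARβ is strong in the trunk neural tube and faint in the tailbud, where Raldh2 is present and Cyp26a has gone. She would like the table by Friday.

The HH24 tailbud has the enzyme that makes RA and lacks the one that destroys it, yet RARβ is faint. That fits RARβ's known underreporting there, and the trunk signal vouches only for the probe. Entering "not responding" would make our model stop tail growth without a signal that is actually present.

I need to fill the table from Crabp2, a target with DR1/DR2 elements in place of RARβ's DR5. I will check that the template is not Crabp1, stain the series, and section it sagittally and transversely. Mesoderm progenitors, neural hinge and distal notochord each get a row. I expect them to turn positive in that order, with just a few notochord cells by HH26.

The evidence for this is thin, so I will also give HH19-22 tailbud explants 24 hours with RAR and RXR antagonists (5 µM) or disulfiram (1-10 µM), developing them beside vehicle controls. I will trust staining that drops. Blank regions go in as "not detected", and Friday's table will have to be provisional.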